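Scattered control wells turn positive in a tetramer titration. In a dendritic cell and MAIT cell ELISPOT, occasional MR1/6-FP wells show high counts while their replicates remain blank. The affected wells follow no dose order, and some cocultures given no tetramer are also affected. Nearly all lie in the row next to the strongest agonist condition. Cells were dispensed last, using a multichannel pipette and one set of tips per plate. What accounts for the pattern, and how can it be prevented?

The likeliest cause is agonist carried over on the tips used to dispense the cells. MR1/5-OP-RU is potent enough that a tip touching a top-dose well can activate the next one. Contact varies between channels, which explains the discordant replicates, and positives without tetramer show that 6-FP is not responsible.

For the next run:

- Dispense cells first and add tetramer last, working from controls up to the highest agonist dose with fresh tips for every addition.
- If cells must go last, change tips after every row and never return used tips to the reservoir.
- Put negative controls far from the top dose, with a medium-only row between them.
- Prepare agonist dilutions separately, pipette gently and carry plates level, because splashes are the next most likely cause.

To confirm, run untreated cocultures beside top-dose wells, dispensing half with reused tips and half with fresh ones. Positives confined to the reused tips establish carryover. If both halves are affected, look for splashing or a wet lid, and move the top doses to their own plate. Check the well images too, since membrane damage or leakage gives blotches rather than discrete spots.

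Repeat the affected titrations rather than deleting the odd wells, because the same carryover may have inflated low-dose responses and shifted the EC50.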